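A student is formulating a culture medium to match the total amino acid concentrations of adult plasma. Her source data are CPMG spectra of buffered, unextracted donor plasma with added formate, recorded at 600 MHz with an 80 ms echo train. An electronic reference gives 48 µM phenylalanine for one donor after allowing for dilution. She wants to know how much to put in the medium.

**Should she use 48 µM?**

No. CPMG suppresses protein-bound phenylalanine, so her medium would contain too little.

**How can her spectra reveal the total?**

Fast-exchange binding widens peaks as it removes signal. She should subtract a matched protein-free standard's half-height linewidth from the plasma linewidth, then subtract formate's plasma-minus-standard difference to remove shimming effects. At her settings, the multiplier is about 1 + 0.567 × the excess in Hz.

**What if phenylalanine is 0.9 Hz wider than its standard, and formate 0.2 Hz wider?**

The excess is 0.7 Hz, so she should aim for about 67 µM.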